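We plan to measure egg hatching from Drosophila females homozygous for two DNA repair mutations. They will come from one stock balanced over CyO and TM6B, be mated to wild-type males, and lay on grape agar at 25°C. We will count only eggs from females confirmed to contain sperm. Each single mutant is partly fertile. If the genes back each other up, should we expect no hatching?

Failed mating would be the first worry, but your sperm check covers that. I'd look instead at the single source of the females. When all subjects share a parental stock, its influence cannot be separated from that of their genotype, even if they no longer carry its balancers.

You could get zero, but it might exaggerate the genes' interdependence. In C. elegans, mus-81; him-6 and slx-1; him-6 mothers give no viable progeny when derived from nT1-balanced stocks, but about 15–20% when derived from hT2 stocks. The cause is unknown and the evidence limited, so for flies this is only a suspicion.

Before claiming complete lethality, produce the same females using different balancers, or from unbalanced heterozygotes by genotyping, and assay both sets together. A second zero would strengthen the claim. If the routes disagree, report both, naming the balancers, and favor the result supported by a second allele and by attempts to propagate the homozygotes.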